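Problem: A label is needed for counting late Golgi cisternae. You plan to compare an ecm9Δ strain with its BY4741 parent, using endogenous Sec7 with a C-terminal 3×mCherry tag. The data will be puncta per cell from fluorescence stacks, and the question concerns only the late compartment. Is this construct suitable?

Yes, it is suitable. The marker trouble in this mutant concerns Golgi glycosyltransferases: on limited evidence, the cis markers Anp1 and Mnn9 are hard to tag and are reduced in purified Golgi. That would matter if you needed to count cis cisternae. Your question covers only the late Golgi, and Sec7 accepts this exact tag in ecm9Δ and localizes normally. Whatever causes the other failures, you need no cis marker or replacement label. Make the Sec7 strains, image them with matched settings, and count as planned.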